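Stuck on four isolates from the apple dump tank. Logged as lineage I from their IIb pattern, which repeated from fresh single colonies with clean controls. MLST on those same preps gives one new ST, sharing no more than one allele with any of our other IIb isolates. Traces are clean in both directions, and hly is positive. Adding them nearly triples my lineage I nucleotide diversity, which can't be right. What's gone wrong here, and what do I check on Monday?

Your bench work is probably fine, but these four are unlikely to be lineage I. My bet is lineage III, which can be common in apple packinghouses. The IIb pattern rests on just ORF2819 plus the genus marker prs, and some lineage III strains carry ORF2819, so repeats and clean controls cannot expose the wrong lineage call. One such divergent ST could easily inflate your diversity.

On Monday, first inspect the alignment, since a reversed, mistrimmed or misordered locus could also cause the jump. Then query each allele in BIGSdb-Pasteur and note the lineages carrying its nearest matches. A new ST alone does not prove lineage III, so build neighbor-joining trees for each locus and the concatenate, with references from all four lineages, L. innocua and L. marthii.

If most loci group with III or IV, reassign the isolates and recalculate, keeping IIb on record only as their PCR pattern. If only one or two are distant and the rest sit in lineage I, suspect recombination and report diversity with and without those loci. If they fall outside L. monocytogenes, revisit the species, because some L. innocua carry hly. Should placement remain unclear or loci disagree, sequence one genome for average nucleotide identity and a core genome tree.

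Meanwhile, log them as "PCR serogroup IIb, novel ST, lineage unresolved," leave them out of the lineage I calculation, and submit the new profile and traces for curation. Four matching isolates from one tank may be one strain sampled repeatedly, so also calculate diversity with one representative per ST.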